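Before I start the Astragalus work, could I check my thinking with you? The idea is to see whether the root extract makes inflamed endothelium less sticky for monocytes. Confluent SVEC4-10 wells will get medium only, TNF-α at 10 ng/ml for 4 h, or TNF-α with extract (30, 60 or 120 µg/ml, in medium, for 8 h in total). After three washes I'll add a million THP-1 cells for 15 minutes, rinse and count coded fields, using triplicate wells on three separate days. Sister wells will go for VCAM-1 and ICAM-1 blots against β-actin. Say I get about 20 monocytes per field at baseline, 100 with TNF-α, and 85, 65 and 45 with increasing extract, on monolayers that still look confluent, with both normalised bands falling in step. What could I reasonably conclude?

Let's imagine we get these numbers and the conclusion later proves wrong. What could we have missed? The main candidate is injured endothelium, which might make less VCAM-1 and ICAM-1 and bind fewer monocytes while still covering the well.

How much injury would we need? The top dose removes 55 of the 80 extra monocytes per field. For cell death to explain that, we'd need much of the monolayer dead or dying, yet still confluent after three washes and a rinse. That's unlikely, and simple cell loss wouldn't lower both bands relative to actin. A subtler slowdown in protein synthesis could escape those checks, but we have little reason to expect a severe one from Astragalus at these doses over eight hours. A viability reading on sister wells would be useful support.

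Could the extract be acting on the THP-1 cells instead? We wash three times before adding them, so carryover should be tiny, and it wouldn't explain the endothelial blots.

We can reasonably conclude that the extract dose-dependently reduces TNF-α-induced monocyte adhesion to SVEC4-10 cells, by about 19%, 44% and 69% of the induced increase, alongside lower VCAM-1 and ICAM-1. Their reduction is a plausible explanation, though we haven't shown that it causes the effect or identified the upstream pathway.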